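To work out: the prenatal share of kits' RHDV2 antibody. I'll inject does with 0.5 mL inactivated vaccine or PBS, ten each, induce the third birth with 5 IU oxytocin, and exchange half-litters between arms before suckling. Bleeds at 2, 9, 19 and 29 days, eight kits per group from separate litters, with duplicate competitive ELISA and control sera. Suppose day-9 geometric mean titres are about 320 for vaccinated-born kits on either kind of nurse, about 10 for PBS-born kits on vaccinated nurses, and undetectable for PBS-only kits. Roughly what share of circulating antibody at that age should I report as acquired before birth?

Let's put the four groups on the board. Kits with both routes available have a titre of about 320, those with only the prenatal route also have about 320, those with only milk have about 10, and those with neither have nothing detectable. That pattern fits rabbit biology, since maternal IgG crosses mainly through the yolk sac before birth, with comparatively little reaching the blood from milk.

We should ask whether fostering itself could have suppressed the milk route. A moved kit might feed late or poorly, and our milk-only kits are all fostered. But to bring milk level with the prenatal contribution, fostering would have to cut uptake about thirtyfold, which is implausible in kits transferred before their first feed and growing normally. We also have an internal check, because vaccinated-born kits left with vaccinated mothers have about the same titre as those moved to PBS nurses. If undisturbed nursing supplied a large share, those two groups would separate. Induction is common to both arms and comes after nearly all prenatal transfer, so it offers no better explanation.

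Next we consider assay resolution. Adding 10 to 320 gives 330, which a dilution series will not distinguish from 320, so the matching titres do not show that milk contributes nothing. The PBS-born kits give us the better estimate of that small contribution. Even if their titre were off twofold either way, the prenatal share would only move between roughly 94 and 98%.

Working with the titres on a linear scale, we get 320 divided by 330, or about 97%. We should report that roughly 97% of circulating RHDV2 antibody at day 9 was acquired before birth, with about 3% coming from nursing. That is an approximate share of ELISA-detectable serum antibody at this age, and it does not measure any local protection that milk provides in the gut.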